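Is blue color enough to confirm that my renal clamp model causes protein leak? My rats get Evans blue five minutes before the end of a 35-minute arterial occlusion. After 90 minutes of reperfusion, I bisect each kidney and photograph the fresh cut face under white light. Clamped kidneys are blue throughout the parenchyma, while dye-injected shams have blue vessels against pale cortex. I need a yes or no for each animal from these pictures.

Yes, score the color as planned. Evans blue becomes unreliable for leak in thin paraffin sections under brightfield, where escaped dye can be invisible and mapping calls for albumin immunostaining. You are looking at fresh kidney halves, where leaked dye shows well.

Keep lighting, exposure and white balance constant, and have someone grade coded photographs against your shams. Call diffuse blue parenchyma positive and color confined to vessels negative, then report the number of positive animals per group. The pattern you describe supports gross leak, and your question needs no further staining.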